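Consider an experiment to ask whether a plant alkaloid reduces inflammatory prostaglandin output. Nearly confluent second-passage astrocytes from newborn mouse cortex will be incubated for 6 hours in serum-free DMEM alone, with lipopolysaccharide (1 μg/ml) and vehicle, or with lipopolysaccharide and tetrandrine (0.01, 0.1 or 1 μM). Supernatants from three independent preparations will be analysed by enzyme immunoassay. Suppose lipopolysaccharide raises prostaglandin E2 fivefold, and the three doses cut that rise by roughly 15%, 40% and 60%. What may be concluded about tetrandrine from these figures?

I'll start with the cells, since fewer living cells would make less prostaglandin E2. Taking baseline as 1, lipopolysaccharide gives 5, and the three doses give about 4.4, 3.4 and 2.6. To explain the top dose by death, I would need to lose roughly half the producing cells early in the six hours. Tetrandrine's toxicity generally appears at around ten micromolar or with longer exposures, so even without serum that seems unlikely at 1 μM, and less likely still at 0.1 μM. A parallel viability measurement should confirm this.

Next I follow the product out of the cell. Reduced export or diversion to other prostanoids could lower the reading, but either would still be a real fall in output. Prostaglandin E2 is reasonably stable in medium over this period, and a structurally unrelated alkaloid at these concentrations is unlikely to disturb the immunoassay. Residual microglia may supply some of the signal, which limits only how firmly I can assign it to astrocytes.

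I conclude that tetrandrine reduces lipopolysaccharide-induced prostaglandin E2 output from these cultures in a concentration-dependent way, halving the rise somewhere between 0.1 and 1 μM. The figures do not identify whether it acts on upstream signalling, arachidonate supply, cyclooxygenase-2 or a later step.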